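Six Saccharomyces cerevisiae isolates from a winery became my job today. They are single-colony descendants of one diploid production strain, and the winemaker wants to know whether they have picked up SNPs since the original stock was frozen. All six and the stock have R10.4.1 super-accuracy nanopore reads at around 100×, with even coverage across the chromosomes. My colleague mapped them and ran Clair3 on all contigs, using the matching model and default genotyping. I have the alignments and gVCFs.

Near-identical microbes and Clair3 remind me of a problem in bacterial typing. There, people use `--haploid_precise`, and true SNPs mistakenly labelled heterozygous get deleted without warning. Sites lost in every carrier have to be found through another caller, because admitting heterozygous calls wholesale in a haploid brings in mostly noise.

This yeast is diploid, however, and default genotyping is diploid too. No haploid option was applied, so the heterozygous calls are still in my files. They also belong there, since a new mutation will normally appear on just one of two chromosome copies. Insisting on a clear majority base would erase the very changes I am looking for.

The ordinary diploid comparison is therefore right. I will merge the gVCFs, filter on depth and genotype quality, and compare each descendant with the stock wherever both have confident genotypes. I will inspect the reads at each difference, expecting roughly half to carry a new heterozygous allele. Stretches that have lost heterozygosity will be listed separately, since one event can change many neighbouring genotypes.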